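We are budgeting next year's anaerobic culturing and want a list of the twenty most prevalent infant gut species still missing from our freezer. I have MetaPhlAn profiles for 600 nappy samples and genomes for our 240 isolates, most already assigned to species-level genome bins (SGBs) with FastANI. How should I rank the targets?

Your ranking depends on correctly crossing off what you already own. FastANI compares whole genomes, whereas MetaPhlAn recognises markers, and it may report all your isolates of one species under a different SGB, even within one database release. You could spend months chasing an organism that is already frozen.

With 240 genomes, check them all. Use ART to generate a separate tenfold read set from each, matching the survey's read length. Run these through the MetaPhlAn version, database and settings used for the infants.

Compare each dominant SGB with its FastANI label, saving both. Adopt MetaPhlAn's label wherever a bin consistently disagrees, and settle divided bins isolate by isolate. Use it also for genomes FastANI left unassigned, since these may fill apparent gaps. Investigate multiple substantial hits for contamination or ambiguous markers, and set aside genomes neither tool places.

Now remove the SGBs you hold from the survey list, matching full identifiers with any group suffix. Rank the remainder by the fraction of infants carrying each, and take the top twenty.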